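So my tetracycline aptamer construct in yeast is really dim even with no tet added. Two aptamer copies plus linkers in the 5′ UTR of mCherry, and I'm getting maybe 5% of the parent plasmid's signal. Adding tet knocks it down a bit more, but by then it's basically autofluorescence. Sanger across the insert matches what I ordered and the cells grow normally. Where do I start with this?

Start by searching the whole insert, including linkers and cloning junctions, for ATGs. Sanger only confirms that you got what you ordered, and one upstream AUG could explain this much loss. If there are none, my bet is that the aptamers are stable enough to obstruct scanning without tet. Some loss is normal with these switches, and it grows with each copy.

I'd work through it in this order:

1. Remove any upstream AUGs. Linker changes are easy, but within an aptamer stem you should also change the pairing partner, and leave the binding pocket alone.
2. Fold the full leader with the first 50 nt or so of mCherry. Look for long GC-rich closing stems, paired restriction sites, and the two copies pairing with each other. Weaken overly stable stems, give each copy a different closing stem, and use short A-rich linkers.
3. Check that you kept the parent's transcription start region and start codon context, ideally with A at position -3. Restore them if the insert displaced either.
4. Compare mCherry mRNA with the parent's by RT-qPCR. Normal levels point to a translation block. Low levels suggest disturbed transcription or decay, and recovery in a upf1 deletion would implicate an upstream ORF.
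5. Build a single-copy version and another with a slightly weaker closing stem. If brightness returns stepwise, structure is the problem, and you can choose the best compromise between signal and repression.

Test three transformants of each in log phase with 0, 100 and 250 µM fresh tetracycline, protected from light. Grow them with the drug overnight, diluting as needed, because existing mCherry has to be diluted out by division. Include the parent and a nonfluorescent strain at each dose, and subtract background before calculating repression. Your switch may already work well, with its off state hidden by autofluorescence.

If it regulates but stays dim, use a stronger promoter such as TDH3, or switch to NanoLuc for its much lower background.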